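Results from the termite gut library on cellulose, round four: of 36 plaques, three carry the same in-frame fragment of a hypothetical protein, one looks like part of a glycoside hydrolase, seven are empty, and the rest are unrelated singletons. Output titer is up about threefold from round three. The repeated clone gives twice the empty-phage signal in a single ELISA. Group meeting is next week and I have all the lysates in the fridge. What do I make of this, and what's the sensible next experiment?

You have a plausible candidate, but no confirmed binder yet. Three copies in 36 suggests enrichment, though faster growth can also produce that. A threefold rise in output is modest even with equal inputs, and a single twofold ELISA signal could just reflect a higher titer.

The next experiment is a titer-matched binding test, which should take two or three days:

- Retiter the repeated clone, the hydrolase clone if it's in frame, empty phage and an unrelated singleton. Add a known cellulose binder if you have one.
- Incubate about 10^8 pfu of each with 5 mg of blocked Avicel for an hour, in triplicate, alongside blocked tubes without cellulose.
- Wash five times in TBS with 0.1% Tween, changing tubes for the last wash. Elute as in your panning and titer.

Reproducible, cellulose-dependent recovery around tenfold above the negatives would convince me. Equal recovery without cellulose points to plastic or blocker binding, while recovery like empty phage suggests a growth advantage or chance.

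Meanwhile, run both sequences through InterPro and dbCAN. A hypothetical protein could contain an uncharacterized binding module, so no match doesn't rule it out.

Even if neither binds, I'd pan two to four more rounds, saving each. Carbohydrate binders on T7 may gain only 10- to 15-fold per round, so rare ones can still be too scarce to pick at round four. Extra rounds can also reward fast growers, so test new repeats the same way, and sequence pooled amplicons from the saved rounds if you want to see what's rising. For group meeting, I'd present it as one repeated candidate from a selection still in progress and show the recovery ratios.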